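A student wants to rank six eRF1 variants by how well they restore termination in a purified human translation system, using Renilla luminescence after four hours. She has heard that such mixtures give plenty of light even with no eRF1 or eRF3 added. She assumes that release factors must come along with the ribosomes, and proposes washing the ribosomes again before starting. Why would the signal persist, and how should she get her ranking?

Does a bright reaction without release factors prove contamination?

No. Over hours, omitting both factors lowers activity only slightly, yet shifts some luciferase into slower, RNase-resistant bands. Termination can be defective while the signal looks healthy, so an inactive variant could rank close to wild type.

How well is this understood?

The shift probably arises when a mismatched aminoacyl-tRNA reads the vacant stop codon and extends the protein. Normal-sized enzyme is also made, and nobody has established which form gives the light. The extended form may be active, or normal enzyme may be freed by slow hydrolysis or undetectable traces of release factor.

What should she do before washing anything?

Results vary among labs, so she should run her own mixture with and without both factors, using N-terminally tagged luciferase, and examine each reaction by luminescence and Western blot. If omission sharply reduces light, she can rank by activity. If light persists without a shift, she should measure peptide release directly and test for contamination. If light persists with shifted bands, she should rank the variants by how well they suppress the shift.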